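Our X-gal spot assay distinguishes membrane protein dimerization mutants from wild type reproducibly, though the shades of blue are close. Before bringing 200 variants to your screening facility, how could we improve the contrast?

Try less induction and an earlier read first. Close shades usually mean that the color is saturating, or that abundant protein in the membrane is pushing weak mutants to dimerize anyway.

One small pilot with wild type, a negative control and three or four known mutants should find the best conditions:

- Titrate the inducer, for example 0, 10, 50 and 500 µM if you use IPTG, against X-gal at 20 and 40 µg/ml.
- Adjust cultures to an OD600 of about 0.1 and spot 3 µl on plates of equal depth, since cell number and agar thickness both affect color.
- Grow at 30 °C and photograph at about 16, 24 and 40 hours under fixed lighting. Measure the spots in ImageJ using the red channel, where blue shows most strongly.

Choose the condition with the largest gap relative to replicate scatter. If the shades remain close, try a lower-copy vector or, for a cyclase-based assay, MacConkey maltose plates. In that assay, a single-pass protein that dimerizes through its periplasmic domain may also give better contrast with that domain alone in the cytoplasm, since anchoring can mask defects. It must fold without disulfides or periplasmic cofactors, so test your pilot set before recloning the rest. For ranking subtle defects, a kinetic ONPG assay is better, and 200 variants in triplicate fit on about eight 96-well plates.

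Since your differences already reproduce, you're in good shape for screening. Please bring the variants as arrayed glycerol stocks, with wild type, a known mutant and a negative control on every plate.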